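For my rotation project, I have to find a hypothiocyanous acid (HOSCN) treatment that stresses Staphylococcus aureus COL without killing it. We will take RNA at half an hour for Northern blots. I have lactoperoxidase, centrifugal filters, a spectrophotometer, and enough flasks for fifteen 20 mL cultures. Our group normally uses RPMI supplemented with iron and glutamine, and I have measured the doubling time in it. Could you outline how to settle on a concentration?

It takes less HOSCN to delay COL in LB than in supplemented RPMI. As a guide, LB cultures stop for an hour at about 135 µM and for two hours at 250 µM, then resume their usual rate. RPMI cultures carry on largely undisturbed at 250 µM. The scarcity of reduced thiols in RPMI would lead you to predict the reverse, and it is unknown whether the explanation lies in the medium's chemistry or the cells' tolerance. Because enzymatic stocks are dilute, an effective dose in RPMI may be out of reach. Work in LB.

On the day, generate HOSCN and remove the enzyme with your filters. Quantify it from the loss of 2-nitro-5-thiobenzoate absorbance. With a 1 cm cuvette, multiply ΔA412 by the dilution factor and divide by (2 × 14,150) to obtain moles per liter.

Have three independently started cultures ready at an OD540 of 0.5. Hold to this value, as denser cultures have more cells to detoxify the dose. Distribute each among five flasks and add approximately 0, 95, 135, 175, or 250 µM once. Balance the additions with buffer so that dilution cannot pass for inhibition.

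Measure OD for about four hours, and do not discard a flask that stays flat for two. Pick a concentration that holds growth back well past your RNA harvest, most likely 175 µM.

At that concentration, compare colony counts before dosing and at harvest. Lower the dose if they fall, because survivors can make partial killing look like recovery. Then probe your blot for *merA*, which encodes the HOSCN reductase and should rise roughly 30-fold.

Should your group require RPMI, challenge both media with the top dose from the same preparation. An effect in LB alone implicates the medium, and no effect anywhere casts doubt on the stock. Steady growth in RPMI does not prove that genes are unresponsive. This guidance has a slim basis in one strain, so titrate afresh for other strains, densities, media, or oxidants.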